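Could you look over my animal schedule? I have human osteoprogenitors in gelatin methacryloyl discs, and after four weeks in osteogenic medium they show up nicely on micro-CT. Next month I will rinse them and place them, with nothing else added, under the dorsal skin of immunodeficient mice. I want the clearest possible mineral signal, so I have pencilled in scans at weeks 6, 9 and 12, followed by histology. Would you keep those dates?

Move the scans to weeks 1, 2 and 3, and collect the explants by week 3. Your discs carry no osteoinductive factor such as BMP-2, and without one, mineral formed in culture can be resorbed under the skin. Expect little or none from about week 5, so all three of your dates could miss it.

Scan each disc before surgery for a baseline. Keep one threshold throughout and calibrate with a hydroxyapatite phantom. Mineral content is mineralized volume times mean mineral density, and retention is that content divided by the same disc's baseline. A bright baseline shows that you can detect the disc, but does not predict how long it will last.

The timing rests on thin evidence and may shift with donor, gel and mineral load. Scan a few pilot animals weekly through week 5, set the endpoint before retention drops substantially, and confirm mineral by histology.

If you need week 12, add BMP-2 at implantation. You can then expect lasting bone, although some of its mineral may come from mouse cells.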